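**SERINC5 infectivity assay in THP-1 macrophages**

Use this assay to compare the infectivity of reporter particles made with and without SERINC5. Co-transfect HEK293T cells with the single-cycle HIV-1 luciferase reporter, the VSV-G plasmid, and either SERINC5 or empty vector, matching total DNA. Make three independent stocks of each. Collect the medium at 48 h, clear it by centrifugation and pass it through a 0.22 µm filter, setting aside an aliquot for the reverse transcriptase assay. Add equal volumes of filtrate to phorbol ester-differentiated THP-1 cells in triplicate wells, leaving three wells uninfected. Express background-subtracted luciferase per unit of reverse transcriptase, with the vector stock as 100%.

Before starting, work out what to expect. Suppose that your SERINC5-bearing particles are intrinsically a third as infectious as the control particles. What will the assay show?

Let's put the arithmetic up first. Luciferase is roughly particle number times infectivity per particle, and reverse transcriptase stands in for particle number. If the SERINC5 stock has 80% of the yield and a third of the infectivity, we get 27% of the raw signal, which normalises to 33%.

Now imagine we got the wrong number with clean blanks and agreeing stocks. What could we have missed? The filter passes small vesicles and soluble factors, and uninfected wells never see producer medium. Macrophages can respond to that material by becoming less permissive. But both stocks come from the same cells with matched DNA, and we add equal volumes, so shared effects cancel. To turn 33% into 17%, SERINC5 medium would have to halve infection by itself, over and above control medium. HEK293T cells make little interferon after DNA transfection, and nothing here suggests such a selective effect. It is possible, but unlikely.

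We could also carry over luciferase protein made in the producer cells, which the blanks would miss. If that supplied a tenth of the control signal and the same amount in the SERINC5 wells, we would read 40%. With ordinary medium removal and a robust VSV-G infection, it should be smaller than that. Wells treated with a reverse transcriptase inhibitor would measure it.

Finally, equal volumes mean somewhat unequal particle doses, so we rely on a proportional response. Serious distortion would need both saturation and substantial infection of these fairly restrictive cells, or very different yields, and we have no reason to expect that.

So we should see the SERINC5 stocks at about 33% of the vector control, a threefold reduction or roughly 67% inhibition, with ordinary scatter between preparations.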